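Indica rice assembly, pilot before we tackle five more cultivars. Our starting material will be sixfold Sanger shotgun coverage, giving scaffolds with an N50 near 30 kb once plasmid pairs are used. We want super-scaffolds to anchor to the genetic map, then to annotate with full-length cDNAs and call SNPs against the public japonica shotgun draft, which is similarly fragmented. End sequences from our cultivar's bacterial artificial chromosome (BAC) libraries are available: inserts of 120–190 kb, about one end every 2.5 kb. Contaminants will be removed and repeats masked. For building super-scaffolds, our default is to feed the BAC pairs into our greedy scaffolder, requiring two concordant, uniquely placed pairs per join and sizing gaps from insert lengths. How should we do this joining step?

Two concordant, unique pairs, with repeats masked and contaminants gone, should keep chance joins rare. So I'd believe that the linked scaffolds belong near each other. But are they neighbours? The inserts are four to six times your N50, so a pair will usually jump over several scaffolds.

Maybe the density rescues that. A 30 kb scaffold carries about twelve ends, six pointing each way, and those six mates scatter over roughly 100 kb. That's around two links per similar-sized target before masking, and fewer for small ones. Which join passes is largely luck, and the 70 kb range of insert sizes leaves positions too loose to order the smaller pieces.

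So picture scaffolds numbered along the chromosome. A greedy joiner could link one to six to eleven, and separately two to seven to twelve. You'd get concordant pairs and an impressive N50, just as with a correct assembly, but the chains would interleave, each holding sequence that belongs in the other's gaps. The genetic map would probably be too coarse to untangle them.

We need something that connects immediate neighbours first, and the plasmid pairs are already spent. What about the japonica draft? It's just as fragmented, but its breaks should often fall elsewhere, except at shared repeats. A japonica scaffold aligning to the ends of two indica scaffolds gives their order and orientation, and alternating overlaps could build pieces approaching BAC length or beyond. That risks importing japonica's rearrangements, but your own BAC pairs can test the larger structure independently.

I'd therefore chain the indica scaffolds through unique japonica overlaps first, then use the BAC pairs to join those longer pieces, and anchor the result to the map. Break any japonica-guided join that your own pairs consistently contradict, and borrow only order and orientation, never bases, so the SNP comparison stays between two independent sequences.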